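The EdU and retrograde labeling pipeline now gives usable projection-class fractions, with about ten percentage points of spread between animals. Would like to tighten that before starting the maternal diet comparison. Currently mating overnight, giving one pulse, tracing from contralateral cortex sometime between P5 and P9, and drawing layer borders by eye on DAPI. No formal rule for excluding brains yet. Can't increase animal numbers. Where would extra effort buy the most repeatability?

My best bet is tighter timing of the EdU pulse, followed by a fixed tracing age and site. Overnight mating leaves conception uncertain by up to half a day, enough to shift which neurons are being born. Pair for two to three hours, check plugs, and inject at a fixed interval afterward with a consistent dose by weight, such as 50 mg/kg. Expect fewer plugs per session, which choosing females in proestrus or estrus helps offset. If short matings are impractical, two or three pulses a few hours apart soften timing errors, at the cost of a broader birth cohort.

Next, collapse P5 to P9 to a single day. In mice I would inject at P5, counted from conception in case diet shifts delivery, and collect at P10. Many intra-telencephalic neurons have callosal axons that are later pruned, and cortical injections reach only some of them, so saturate the corpus callosum itself. For somatosensory cortex, pilot 0.5% CTB at 1.0 and 1.4 mm behind bregma and 0.5 mm lateral, slowly spreading about 460 nl per site over depths of 1.05 to 1.35 mm. Then fix the volume, coordinates and depth, and count only within the well-labeled zone opposite, since a missed injection makes callosal neurons look noncallosal.

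Before changing anything, spend a day on your existing data. Differences mainly between litters point to pulse timing, a trend with age points to tracing day, and scatter among littermates points to injections or counting. Recount a few brains blind to measure scoring error. Check cell numbers too: 100 EdU cells per animal gives up to five points of standard deviation from sampling alone, while 400 halves that.

The analysis fixes are cheap. Replace hand-drawn borders with ten equal bins from pia to white matter, or add CTIP2 if you need named layers, and use one threshold rule for strongly EdU-positive cells. Write exclusions now and apply them blind to diet, covering off-target injections, spread into the counted hemisphere, poor filling (most upper-layer and layer 5A neurons should be labeled), and too few countable cells.

For the diet comparison, the dam is the experimental unit, so favor more litters with fewer pups each, standardize litter size, and process both diets together. Diet may also shift developmental timing, so record the depth distribution of EdU cells alongside the fractions.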